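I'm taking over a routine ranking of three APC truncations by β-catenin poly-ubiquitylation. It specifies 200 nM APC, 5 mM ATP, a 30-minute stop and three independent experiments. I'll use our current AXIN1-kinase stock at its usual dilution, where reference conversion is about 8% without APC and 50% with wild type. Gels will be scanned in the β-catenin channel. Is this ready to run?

I'm comparing activities through product made from a finite pool, and differences get squeezed whenever the baseline uses up much of that pool. In APC assays, fully active AXIN1-bound kinases can do just that, leaving variants indistinguishable unless GSK3 is partly inhibited.

For that to happen, though, the no-APC reaction has to be high. Ours sits at 8%, wild type is about sixfold above it, and half the substrate remains even then. A truncation giving half the wild-type gain would land near 29%, well clear of both references. This is already the window that an inhibitor would be meant to provide.

The plan is ready, with no inhibitor needed. I'll run the truncations beside the usual references, subtract the no-APC fraction, and express each gain relative to wild type's.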